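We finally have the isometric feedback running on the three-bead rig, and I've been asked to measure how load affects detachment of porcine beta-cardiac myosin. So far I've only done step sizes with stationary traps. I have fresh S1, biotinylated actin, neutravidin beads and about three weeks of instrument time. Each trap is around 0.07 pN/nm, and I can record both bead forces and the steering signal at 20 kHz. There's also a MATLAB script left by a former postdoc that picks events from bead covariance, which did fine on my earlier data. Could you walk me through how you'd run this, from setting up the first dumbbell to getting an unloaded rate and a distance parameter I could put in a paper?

I'd clamp at saturating ATP, so ADP release limits detachment, and fit individual lifetimes against force. Allow roughly four days for tuning, ten for collection and the rest for repeats.

Start with your usual surface and buffer, an oxygen scavenger and 1 to 10 µM ATP, where events are obvious. Calibrate both traps and the steering signal, pretension the dumbbell to about 4 to 5 pN, and dilute S1 until at most one pedestal in three to five interacts. The feedback should hold the transducer bead still by moving the motor trap. Check actin polarity from the stroke direction, then raise the gain until ringing starts and back off, aiming for a response within 5 to 10 ms.

Switch to 4 mM MgATP and record the temperature. Aim for 300 to 500 events on each of about ten molecules, spanning roughly 0 to 6 pN. Take a feedback-off recording of each too.

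Check the script on day one, because feedback alters covariance and these events last only around 15 ms unloaded. Use the shortest window that separates bound from unbound, typically 8 to 15 ms, count false events away from the pedestal, and check the dead time (about twice the window) using simulated attachments.

Under feedback, covariance can rise briefly while myosin stays bound, splitting events, which inflates rates and can flatten their load dependence. If your traces show this, merge across gaps that both last less than twice the window and show no return of motor bead force to baseline. Do that before dropping or measuring any events. Take load as the mean motor bead force change from the local baseline, after settling.

Fit k(F) = k0 exp(-Fd/kBT), with resisting force positive, by maximum likelihood. Each event contributes k exp[-k(t - tmin)], where the cutoff tmin covers both dead time and settling, and shorter events are dropped. Bootstrap over molecules for 95% intervals, report the fraction merged, and confirm that raising tmin or varying the gap limit barely changes the answer. Expect roughly 50 to 100 per second and 1 nm near room temperature, with k0 close to your feedback-off rate.

If the loop is too slow, fit using each event's full force history, or switch to harmonic force spectroscopy, which loads brief events by oscillating the stage.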